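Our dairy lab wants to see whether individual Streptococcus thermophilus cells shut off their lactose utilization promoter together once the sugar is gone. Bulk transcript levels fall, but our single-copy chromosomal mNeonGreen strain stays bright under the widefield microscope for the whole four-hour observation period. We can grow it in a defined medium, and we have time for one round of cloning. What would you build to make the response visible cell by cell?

Build both LDD and ASV versions of your species' own ssrA degradation tag in that one round, with untagged and promoterless controls at the same site. Relying on ASV alone, as E. coli practice suggests, could leave you nothing to see. In the related S. pyogenes, ASV makes single-copy mNeonGreen nearly invisible, whereas the reputedly stable LDD stays visible and halves in about three hours without translation. That evidence is limited and may not transfer, so test both.

Look at growing cells first, starting with a 100× objective and about 300 ms exposures. Discard any variant that does not clearly exceed the promoterless strain. Decay rates cannot reliably predict this outcome.

Next, block translation with 100 µg/mL spectinomycin, provided your strain is susceptible, and include a water control. From background-subtracted fluorescence, obtain k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Keep the mildest visible variant that fades enough within four hours. If LDD roughly halves in that time, use it.

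Finally, repeat the block at lactose exhaustion and compare treated and untreated cells before interpreting bright ones.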